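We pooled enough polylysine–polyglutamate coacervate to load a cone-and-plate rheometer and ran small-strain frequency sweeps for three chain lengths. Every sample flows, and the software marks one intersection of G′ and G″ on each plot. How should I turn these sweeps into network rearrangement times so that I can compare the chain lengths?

Export both curves and fit them together to two Maxwell modes: G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²]. Use ω in rad/s and shared, nonnegative viscosities ηᵢ and times τᵢ. Compare chain lengths by the longer time, provided its inverse lies inside your sweep.

The software's intersection can mislead. When the fast conformational mode has over roughly a quarter of the network mode's viscosity, the inverse crossover frequency follows the fast motion. It can then be severalfold to over tenfold too short and put your samples in the wrong order.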